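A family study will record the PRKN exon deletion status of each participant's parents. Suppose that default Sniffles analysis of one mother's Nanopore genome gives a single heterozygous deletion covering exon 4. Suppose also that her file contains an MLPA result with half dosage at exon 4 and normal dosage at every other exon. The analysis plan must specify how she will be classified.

The mother will be classified as heterozygous for a deletion of exon 4.

A lone Sniffles deletion in a recessive gene ordinarily warrants further work. The default coverage filter can suppress a larger deletion on the other allele, so that a compound heterozygote appears to be a carrier. When those calls are the only evidence, a relaxed rerun and a review of depth must precede classification.

In her case, MLPA has measured every exon independently of the caller. A second deletion removing other exons would lower their dosage, and one also removing exon 4 would take that exon towards zero. Half dosage at exon 4 alone excludes both possibilities. MLPA's inability to assign alleles is immaterial, as there is only one deletion to place.

We will check that the two records carry the same participant identifier and transcript numbering, take the breakpoints from Sniffles, and cite MLPA as confirmation. She will enter the family analysis as a carrier of a single exon deletion, with no further calling or optical mapping.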